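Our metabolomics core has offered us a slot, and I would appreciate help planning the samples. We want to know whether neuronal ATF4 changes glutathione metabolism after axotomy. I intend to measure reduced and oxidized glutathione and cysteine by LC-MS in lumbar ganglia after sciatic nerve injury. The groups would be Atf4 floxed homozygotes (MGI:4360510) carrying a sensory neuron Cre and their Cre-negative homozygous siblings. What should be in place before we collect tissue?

Add true wild types, and check ATF4 protein before using the slot. Treat your Cre-negative siblings as deficient, because in one or more colonies this genotype fails to induce detectable ganglion ATF4 after crush. Identical glutathione profiles could therefore conceal a real dependence.

Blot ganglia from about three wild-type littermates and three Cre-negative homozygotes, with and without a crush 24 hours earlier. Look for increased p-c-Jun and an obvious wild-type ATF4 band. If the genotypes agree, confirm loss with Cre and collect samples. If homozygotes fall short, rebuild the experiment around knockdown or a validated allele, keeping wild-type controls.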